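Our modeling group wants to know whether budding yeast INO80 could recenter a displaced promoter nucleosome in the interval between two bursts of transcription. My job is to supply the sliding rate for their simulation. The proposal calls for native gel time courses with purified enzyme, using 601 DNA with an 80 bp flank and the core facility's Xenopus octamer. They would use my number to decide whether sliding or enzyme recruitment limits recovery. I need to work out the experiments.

The detail that catches my eye is frog octamer paired with a yeast enzyme, when the model needs an absolute rate. On this DNA, yeast INO80 slides yeast nucleosomes about fifty times faster at 10°C, and they remain the faster substrate at 30°C. A Xenopus number could make sliding look like the bottleneck when it isn't. Seeing the expected slowdown on a short flank wouldn't protect me, since both kinds of nucleosome show that.

So I'll begin by refolding octamer from yeast H2A, H2B and H3 with the facility's Xenopus H4. That combination comes within twofold of fully yeast nucleosomes. I need both the yeast H2A–H2B and the yeast H3, as each contributes about sevenfold and the two multiply. Then I'll assemble it on the planned DNA by salt dialysis and check the product on a native gel.

For single turnover I'll use 40 nM enzyme and 10 nM nucleosomes, with a no-ATP tube alongside. At 30°C and 1 mM ATP the reaction nearly finishes within seconds, so hand sampling would mostly show a plateau. I'll get my first full curves at 10°C, quenching with excess ADP and competitor DNA and crowding the points toward the start.

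From each lane I'll calculate the fraction of nucleosomes that have moved, then fit f(t) = A(1 − exp(−kt)), with A as the plateau. Independent repeats will give me the uncertainty in k.

The simulation represents cells at 30°C, so I also need a measurement there. I can't just multiply a Xenopus rate by fifty, because that factor belongs to 10°C. I'll use rapid quenching at 30°C and 1 mM ATP to catch the rise and fit it the same way.

The modelers will get that rate, measured on the yeast-histone substrate and labeled with its conditions. Today I'll order the three yeast histones.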